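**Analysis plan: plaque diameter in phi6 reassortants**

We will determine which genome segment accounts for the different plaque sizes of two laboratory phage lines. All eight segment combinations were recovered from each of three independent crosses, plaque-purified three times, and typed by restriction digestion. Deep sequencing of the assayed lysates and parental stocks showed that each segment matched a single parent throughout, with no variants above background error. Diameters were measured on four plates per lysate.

Segment assignments can mislead when they rest on digests of stocks cloned only by dilution, because such stocks may hold both parental versions of a segment or carry unnoticed mutations. Here the lysates that supplied the measurements have already been examined at the read level and show neither. We will therefore use the genotypes as recorded, without further purification or sequencing.

We will average diameters within each plate and then across plates, giving one value per lysate. The lysate is the unit of replication, since its plaques share one origin. These values will be fitted with a linear model containing the parental source of L, M and S, with cross as a blocking factor. We will inspect residuals and take logarithms if the spread increases with the mean.

Each segment's effect will be reported with a 95% confidence interval. A secondary model will add pairwise interactions to assess whether an effect depends on the other segments. A segment whose effect is consistent across crosses and reciprocal combinations will be reported as a determinant of plaque size.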